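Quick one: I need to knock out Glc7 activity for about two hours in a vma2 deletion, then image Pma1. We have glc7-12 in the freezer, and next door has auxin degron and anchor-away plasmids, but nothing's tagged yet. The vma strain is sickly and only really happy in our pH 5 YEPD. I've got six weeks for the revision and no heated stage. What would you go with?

I'd go with glc7-12. It needs no tagging, two hours at 37°C in pH 5 YEPD is enough to block Pma1 internalization in vma2Δ, and fixing the cells warm avoids recovery on the slide. Anchor-away needs a special background, and the standard version leaves Glc7 in the cytoplasm, within reach of Pma1.

- In weeks 1 and 2, cross glc7-12 to vma2Δ and sporulate.
- In week 3, dissect onto pH 5 YEPD at 25°C.
- In week 4, spot wild type, both singles and the double at 25 and 37°C. On pH 5 plates at 37°C, expect glc7-12 alone to grow and the double to grow very poorly. This medium suppresses the single mutant's temperature sensitivity, so verify that strain on unbuffered YEPD.
- In weeks 5 and 6, shift into prewarmed medium for two hours, fix warm and stain for Pma1. Include shifted vma2Δ and an unshifted double, and check FM 4-64 uptake to exclude a general endocytosis block.

Start the auxin degron as a backup by tagging GLC7 and integrating OsTIR1 in a vma2Δ heterozygous diploid. Glc7 can be fussy about tags, so try both ends and keep spores that grow like untagged vma2Δ. Try 100 to 500 µM IAA, blot at 0, 30, 60 and 120 minutes, and take the lowest effective dose.

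IAA is a weak acid and Pma1 responds to cytosolic pH, so include IAA-treated vma2Δ with TIR1 and untagged Glc7, plus a solvent control. If next door has OsTIR1(F74G), about 1 µM 5-Ph-IAA largely avoids this problem.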